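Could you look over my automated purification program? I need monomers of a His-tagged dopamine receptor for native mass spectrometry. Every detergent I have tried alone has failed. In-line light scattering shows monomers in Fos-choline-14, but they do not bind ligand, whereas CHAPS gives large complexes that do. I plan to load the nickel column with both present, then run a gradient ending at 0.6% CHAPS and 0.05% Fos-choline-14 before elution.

Delete the gradient and hold both detergents at 0.1% through washing, elution and sizing, after extracting with 0.25% Fos-choline-14 and 0.1% CHAPS. Your proposed endpoint is so rich in CHAPS that the large complexes would probably return. A small dose can protect binding without forming its own micelles, provided Fos-choline-14 remains at least equal by weight.

These concentrations were established only for melatonin receptor MT1, so measure mass and binding on the same fractions. If tuning is necessary, change CHAPS alone and use the minimum that keeps monomers binding.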